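A biochemist naturally assumes that an enzyme which tags its neighbours with biotin will tag itself. But unfused AirID shows no such band on a blot even when fully capable of labelling, possibly because it lacks exposed attachment sites.

A microbiologist may likewise take negative faecal cultures to mean that a mouse has cleared a bacterium. Weeks later, its gut contents can still yield colonies, for reasons unknown. The mechanisms needn't match, but each test asks for something extra.

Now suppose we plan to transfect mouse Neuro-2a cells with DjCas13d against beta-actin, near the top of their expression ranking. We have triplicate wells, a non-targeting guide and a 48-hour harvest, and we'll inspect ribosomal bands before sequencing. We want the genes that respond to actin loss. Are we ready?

Ask what those bands require before they change. Cutting must visibly reach ribosomal RNA, and a test with that added condition will clear some guilty samples. The bands are our blot or faecal pellet, and the hidden activity is bystander cleavage. With a target this plentiful, DjCas13d can move hundreds of genes behind a perfect gel, and we would blame actin.

So change the enzyme first. For abundant transcripts use hfCas13d, which usually gives comparable knockdown and far fewer changes. Not every lab sees this difference, so include an untargeted fluorescent reporter. At 24 to 48 hours, compare targeting and control guides for each enzyme, and treat repeatable dimming as a warning.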